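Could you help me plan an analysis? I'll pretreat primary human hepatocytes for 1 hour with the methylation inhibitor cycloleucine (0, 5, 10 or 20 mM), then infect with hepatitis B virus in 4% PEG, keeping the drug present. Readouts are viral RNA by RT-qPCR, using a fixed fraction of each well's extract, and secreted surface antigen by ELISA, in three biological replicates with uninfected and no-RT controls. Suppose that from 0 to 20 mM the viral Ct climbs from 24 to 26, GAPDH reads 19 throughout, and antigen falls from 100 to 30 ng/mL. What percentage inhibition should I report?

Let's put the arithmetic up first. Viral Ct rises two cycles while GAPDH stays put, so with near-doubling per cycle we have a quarter as much viral RNA. Antigen independently falls to 30% of control.

Could 20 mM cycloleucine simply be killing cells? Relative qPCR grew up on uniform cultures with stable reference transcripts, whereas primary hepatocytes are fragile and don't replace their losses. Loading equal RNA masses could hide those losses, but we load a fixed fraction of each well. Losing enough cells to explain the result would therefore move GAPDH from 19 to roughly 21. It hasn't moved, so cell death is a poor explanation, although subtler metabolic effects remain possible.

We also assume that the signal is newly made viral product, while HBV brings DNA and antigen in with the inoculum, and PEG helps them stick. Our no-RT controls reveal any DNA contribution, which is only about 3% if they run five cycles later. With ordinary washing and medium changes, residual antigen should be modest, and an equal background across doses would make us slightly underestimate inhibition.

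We should report about 75% inhibition of viral RNA and 70% inhibition of secreted surface antigen at 20 mM, relative to infected cells without drug, with GAPDH per well unchanged. We keep these as two separate, closely agreeing results, calculated within each biological replicate. They describe the effect of cycloleucine present throughout infection, without identifying the affected step or proving that RNA methylation is responsible.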